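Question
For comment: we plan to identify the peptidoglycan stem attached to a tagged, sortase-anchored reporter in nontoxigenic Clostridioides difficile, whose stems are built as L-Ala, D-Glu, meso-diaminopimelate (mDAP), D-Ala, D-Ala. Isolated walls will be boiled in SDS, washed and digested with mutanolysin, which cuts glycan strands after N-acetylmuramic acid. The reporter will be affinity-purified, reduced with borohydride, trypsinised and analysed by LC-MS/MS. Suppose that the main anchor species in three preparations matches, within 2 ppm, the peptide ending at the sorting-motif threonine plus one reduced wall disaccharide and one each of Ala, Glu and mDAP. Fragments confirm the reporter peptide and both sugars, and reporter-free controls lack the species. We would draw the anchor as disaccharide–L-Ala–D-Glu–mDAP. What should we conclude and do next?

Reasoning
An accurate mass establishes composition, so the question is whether another plausible structure could contain the same parts. The most obvious ambiguity is the alanine, since L-Ala at position one and D-Ala at position four weigh the same. Here, however, the sugars are still attached. Glu and mDAP are connected to muramic acid through L-Ala, which uses up the only alanine present. Assigning it to position four would leave the stem without its normal connection to the glycan. A piece of a cross-linked neighbouring stem fails for the same reason, as it would need additional residues.

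The analysed material also differs from native wall in having been boiled, digested and reduced. Mutanolysin cuts glycan, borohydride reduces the exposed sugar end, and trypsin cuts the reporter, so none should rearrange the stem. A free muropeptide associating with the reporter is unlikely to survive purification and chromatography, and would be heavier than the covalent product by one water. An unrelated wall component is excluded by the reporter fragments and the reporter-free controls.

The attachment point is less directly established. Sortase chemistry favours an amide between threonine and the free side-chain amine of mDAP. From background knowledge of this organism, much of its glucosamine is deacetylated and also carries an amine, so mass alone cannot locate that bond. Nothing here suggests attachment through the sugar, however, and even that would leave the order of the stem unchanged.

Finally, mature wall differs from its precursor in having been exposed to enzymes that remove D-alanines. The reporter could have been attached to a longer stem that was later trimmed. This would matter for a claim about the substrate sortase prefers, but the stated aim is to identify the stem found on the reporter.

The proposed assignment can therefore be accepted with high confidence for the main recovered species, without a further experiment. The next step is to report it as disaccharide–L-Ala–D-Glu–mDAP, with the stereochemistry and the threonine–mDAP bond assigned from known biosynthesis and sortase chemistry.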